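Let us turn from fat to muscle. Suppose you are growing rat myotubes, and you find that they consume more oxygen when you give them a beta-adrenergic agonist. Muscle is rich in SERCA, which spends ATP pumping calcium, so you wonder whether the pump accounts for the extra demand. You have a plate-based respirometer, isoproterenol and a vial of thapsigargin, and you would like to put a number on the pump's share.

Most of us would add the inhibitor, let the trace settle, and measure how far the agonist lifts it from there. But think about what happens if thapsigargin raises resting respiration, as it can in fat cells. The trace starts higher, reaches the same peak, and gives you a shorter climb. You would call that inhibition, although the stimulated cells are respiring as fast as ever. Subtracting wells given only the inhibitor repeats the mistake, because it assumes that the drug's effect stacks on top of the agonist's.

So you need three levels from every well. Put the cells in medium with glucose and 2% fatty-acid-free albumin, and measure them before any treatment. Call that B. Inject 5 μM thapsigargin or vehicle, and read every six minutes for about an hour. Call that D. Add 100 nM isoproterenol and catch the peak, P. Finish with oligomycin, to see whether the response is linked to ATP, and then antimycin A.

Now plot everything. D − B is what the drug did alone, P − D is the climb after it, and P − B is the total rise. The total rise is the one that decides the matter. Using group means, the sensitive fraction is 1 − (P − B)drug / (P − B)vehicle. A shorter climb with an intact total rise does not demonstrate dependence. A reduced total rise supports it, once you have ruled out toxicity.

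An intact peak needs checking too, because cells can compensate, respiration can hit a ceiling, and albumin can bind drugs. Test headroom with FCCP in parallel wells, include a treatment known to suppress the response, and confirm with 20 μM BAPTA-AM and knockdown of the relevant SERCA isoform.

Finally, this reasoning rests on limited work in mouse brown adipocytes lacking UCP1. Muscle may behave differently, so treat the doses as starting points and measure D − B yourself.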